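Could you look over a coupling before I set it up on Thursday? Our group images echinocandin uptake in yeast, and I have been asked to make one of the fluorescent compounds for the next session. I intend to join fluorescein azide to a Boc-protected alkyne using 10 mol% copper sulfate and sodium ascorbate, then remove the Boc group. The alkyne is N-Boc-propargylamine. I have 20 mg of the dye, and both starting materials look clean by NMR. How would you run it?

Your conditions are a sensible choice. I would change them if the substrate were a metal-binding peptide such as caspofungin. Those can give no product even with their amines protected, probably because their many neighboring hydroxyls and amides hold on to the copper, so they merit a ligand such as 2,2′-bipyridine from the outset. Support for that is limited and varies between labs, so check it on a small scale if you ever label the drug itself.

Your alkyne, however, is N-Boc-propargylamine. It is a small molecule with one carbamate and no such cluster of binding groups, and no echinocandin goes into the flask. Go ahead without added ligand.

1. Dissolve the dye at roughly 25 to 50 mM in tert-butanol and water (1:1), adding DMF if it needs help dissolving. Add 1.2 equivalents of the alkyne, since that is the cheaper partner.
2. Flush the vial with argon and wrap it in foil.
3. Add 0.1 equivalents of copper sulfate, followed by 0.3 equivalents of freshly dissolved sodium ascorbate. Stir at room temperature.
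4. Take an LC-MS sample at two hours. The azide should be giving way to a new peak with fluorescein absorbance and a neutral mass equal to the two reactants added together. If the reaction is progressing but incomplete, let it continue overnight.
5. Once you have confirmed the product, purify it on C18 with 10–90% acetonitrile in water containing 0.1% TFA.
6. Stir the dried product in concentrated hydrochloric acid and isopropanol (1:3) for two hours at room temperature. Confirm the loss of 100 Da for one Boc group, and repurify.

If the coupling is sluggish, look first for undissolved dye, old ascorbate or air in the vial. Those are the likely causes with these reactants.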